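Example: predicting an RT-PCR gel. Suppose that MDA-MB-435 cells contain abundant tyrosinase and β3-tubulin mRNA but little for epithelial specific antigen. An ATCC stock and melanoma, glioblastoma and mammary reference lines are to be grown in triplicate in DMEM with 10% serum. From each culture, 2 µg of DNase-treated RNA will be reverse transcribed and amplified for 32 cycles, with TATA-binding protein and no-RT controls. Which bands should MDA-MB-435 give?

A band reports amplifiable template in RNA pooled from the whole culture. Genomic DNA could mimic a transcript, but DNase treatment makes this unlikely, and the no-RT lanes would expose it.

Contaminating melanoma or glioblastoma cells could also supply tyrosinase or β3-tubulin mRNA, and a small admixture might be detectable after 32 cycles. However, nothing suggests that this ATCC stock is mixed, and the cells themselves are taken to contain both transcripts abundantly. Contamination would therefore leave the prediction unchanged, although demonstrating co-expression in individual cells would require staining.

Sensitivity matters more for epithelial specific antigen. A truly absent transcript would give an empty lane, whereas a scarce one can become visible by 32 cycles. Abundant targets may have plateaued by then, so the gel will tend to understate the difference.

MDA-MB-435 should give strong tyrosinase and β3-tubulin bands, a clear TATA-binding protein band, and a weak epithelial specific antigen band, possibly below detection and fainter than that of an epithelial mammary reference. The no-RT lanes should be blank.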